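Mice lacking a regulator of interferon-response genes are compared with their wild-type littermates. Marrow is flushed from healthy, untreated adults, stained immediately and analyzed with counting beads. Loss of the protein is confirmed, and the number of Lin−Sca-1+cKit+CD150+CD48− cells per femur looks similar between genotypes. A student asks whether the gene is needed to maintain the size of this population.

Compare the counts directly between genotypes, treating each mouse as one replicate.

1. When would similar counts call for another medium? They would after culture with albumin, where differentiation and inflammatory cytokines can obscure dependence on basal interferon signaling. One would then repeat in polyvinyl alcohol medium.

2. Does that concern apply here? It does not, because the marrow was stained immediately and never cultured.

3. What can the student conclude? Provided the confidence interval excludes an important reduction, the gene is unnecessary for normal phenotypic stem cell numbers in unchallenged mice.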